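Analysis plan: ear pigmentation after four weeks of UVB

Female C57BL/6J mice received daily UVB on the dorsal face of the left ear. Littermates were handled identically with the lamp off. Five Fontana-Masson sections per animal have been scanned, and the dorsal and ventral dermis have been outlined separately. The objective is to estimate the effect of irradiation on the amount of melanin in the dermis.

Melanin area per millimeter of ear length will be averaged by animal. Three treated-to-sham ratios will be reported with confidence intervals: dorsal over dorsal, ventral over ventral, and summed faces over summed faces. Only an increased sum will count as a net gain. Opposing changes with a steady sum will be described as altered distribution.

The ventral dermis will not serve as the reference, because its melanin can drop during dorsal irradiation, inflating the apparent response while the total barely moves. That pattern lacks independent confirmation, and the ventral comparison will test it here.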